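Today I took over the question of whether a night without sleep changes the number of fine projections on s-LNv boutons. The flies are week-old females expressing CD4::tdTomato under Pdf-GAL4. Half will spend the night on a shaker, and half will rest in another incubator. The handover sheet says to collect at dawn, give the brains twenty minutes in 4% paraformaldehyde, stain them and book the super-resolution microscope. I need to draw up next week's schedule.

The paraformaldehyde step is what catches my eye. The projections I want include thin filopodia that are lost when these terminals are fixed, although the branches still look normal. Super-resolution cannot show what has gone, and I could wrongly conclude that sleep makes no difference.

I will schedule unfixed brains instead, a few each dawn, alternating rested and deprived flies. I will dissect each in saline without tugging the dorsal surface, then settle it on poly-lysine glass with its back facing a water-immersion objective. Fast, gently illuminated stacks of native tdTomato should be finished in around a quarter of an hour. That is only a starting figure, so Monday goes to repeated imaging to see when swelling, beading or count changes begin.

I must also check that both incubators hold the same temperature and all flies have the same reporter dose, because either may influence remodelling.

From coded files I will score filopodia per bouton and per terminal, with one replicate per brain, and check for trends with delay or brightness. My conclusions will apply to explants, which may differ from intact flies.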